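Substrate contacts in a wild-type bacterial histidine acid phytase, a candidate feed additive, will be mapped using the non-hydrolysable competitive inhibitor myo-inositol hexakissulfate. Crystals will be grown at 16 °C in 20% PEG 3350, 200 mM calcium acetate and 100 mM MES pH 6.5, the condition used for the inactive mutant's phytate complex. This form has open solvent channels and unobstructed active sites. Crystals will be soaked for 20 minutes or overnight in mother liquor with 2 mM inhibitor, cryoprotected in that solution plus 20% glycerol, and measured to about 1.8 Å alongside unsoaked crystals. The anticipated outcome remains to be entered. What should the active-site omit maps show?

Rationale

Physical access is unlikely to limit binding. The channels are open, the active sites are unobstructed, and an overnight soak is ample for a molecule of this size. Loss during cryoprotection is also unlikely because the inhibitor remains present, and 1.8 Å data would readily reveal six electron-rich sulfate groups at useful occupancy. Hydrolysis is excluded by the choice of analogue.

The remaining question is affinity in this mother liquor. A 2 mM soak would be saturating if the inhibitor bound as it does in a dilute, acidic assay buffer. Recognition, however, is largely electrostatic, between a polyanion and a basic pocket. Calcium acetate at 200 mM gives a nominal ionic strength of 0.6 M and a hundredfold excess of calcium over inhibitor. Sulfate esters bind calcium less strongly than phytate's phosphates do, so precipitation need not occur, but screening and ion pairing should both weaken binding. In addition, pH 6.5 lies well above the usual optimum of these enzymes. The catalytic aspartate will probably be deprotonated, placing a negative charge beside the incoming sulfate.

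The mutant's phytate complex offers less reassurance than it first appears to. It involved a different protein and a more highly charged ligand, and if the inactivating substitution removed that aspartate, it also removed a repulsion that the wild type retains. The precedent therefore establishes that the lattice can accommodate a ligand, while leaving this pair's affinity unknown. Longer soaking cannot improve an unfavourable equilibrium.

The anticipated outcome is accordingly no interpretable inhibitor density at either soak time, with omit maps resembling the unsoaked controls and showing water, perhaps acetate, or at most weak fragments unsuitable for assigning contacts. This is more likely than not, although unusually tight binding could overcome these penalties. As a single precaution, some crystals should be stepped into calcium-free, low-salt PEG solution near pH 4.5 and soaked there in parallel.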